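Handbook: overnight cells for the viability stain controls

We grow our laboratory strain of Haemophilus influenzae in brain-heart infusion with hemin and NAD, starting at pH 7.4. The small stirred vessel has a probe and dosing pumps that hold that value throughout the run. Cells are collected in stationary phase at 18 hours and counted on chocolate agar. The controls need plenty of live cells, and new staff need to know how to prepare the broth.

Prepare the broth at pH 7.4 as usual. In ordinary tubes, these cells acidify their broth overnight, and starting as high as pH 9.0 can leave several times more alive, probably because the extra base neutralizes acidic waste. In this vessel, the pumps neutralize acid as it forms, so there is no fall in pH to allow for.

1. Calibrate the probe and fill the dosing reservoirs, because a steady pH depends on both.
2. Add hemin to 10 µg/ml and NAD to 2 µg/ml just before inoculating, so that both growth factors are fresh.
3. Use the usual inoculum and run at 37 °C, so that batches are comparable. Extra starting alkali would only make the controller work to remove it.
4. Read the pH log at 18 hours to confirm that dosing continued through the night.
5. Plate dilutions and calculate CFU/ml as colonies × dilution factor ÷ ml plated. Optical density cannot replace this count, because it includes dead cells.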